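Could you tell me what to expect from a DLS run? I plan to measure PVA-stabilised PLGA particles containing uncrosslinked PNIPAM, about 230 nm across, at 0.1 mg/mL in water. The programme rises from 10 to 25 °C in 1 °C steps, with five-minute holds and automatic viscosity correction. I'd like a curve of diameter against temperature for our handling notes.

Gradually warming particles that can reorganise raises the question of whether their size will reflect the schedule. Uncrosslinked PNIPAM does retain such a history, and slow steps can conceal most of the shrinkage that a jump produces. For that to happen, though, the sample must pass through its transition, near 32–35 °C in water.

Your run ends at 25 °C. The chains remain hydrated throughout, so there is no collapse whose speed could matter. Expect a fairly flat curve near 230 nm, perhaps with a gentle drift but with no sharp drop. Run the steps as written, and plot the mean diameter at each temperature.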